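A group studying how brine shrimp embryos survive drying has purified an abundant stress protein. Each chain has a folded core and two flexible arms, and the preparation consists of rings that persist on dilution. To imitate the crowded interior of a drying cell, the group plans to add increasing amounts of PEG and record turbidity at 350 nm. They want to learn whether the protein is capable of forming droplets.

Most people would add PEG to the rings and take rising turbidity as the answer. Tracing where that signal comes from leads to a better design.

1. Turbidity measures light lost by scattering. Rings, aggregates and droplets all scatter, so a reading at five minutes needs a microscope image, taken at about fifteen, to identify its source.

2. Crowding pushes together whatever particles are present. If assembly ties up the arms, those particles are rings with few flexible contacts to offer, and they may simply clump. A cell might release subunits through chaperones. A fair test therefore has to release them before crowder and salt arrive.

3. Urea loosens subunit contacts, but it also weakens folding and condensation. The right amount is thus the smallest that dissociates the rings, judged by light scattering, while preserving the core, judged by circular dichroism. The argument fails if the core unfolds first or if condensation depends on the rings.

4. Subunits can reassemble when urea is diluted, so the final concentration is what must be controlled. Let a premix at urea concentration P supply a fraction f of the volume, with the remainder at concentration C. The final level is U = fP + (1 − f)C, which gives C = (U − fP)/(1 − f).

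5. Suppose U is 3 M, P is 4 M and f is one third. The crowder solution then needs 2.5 M urea. Including 15% PEG 8000 and 150 mM NaCl in it gives final values of 10% and 100 mM. Buffer both solutions.

6. Two things have now changed, so compare protein in buffer, in urea, in PEG with salt, and in the complete mixture.

7. Urea could also act by denaturing the protein. Droplets from a ring-defective mutant without urea would indicate that disassembly is enough.

Finally, shape does not measure fluidity, so test fusion or photobleaching recovery. Even liquid droplets leave open what happens in the embryo.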